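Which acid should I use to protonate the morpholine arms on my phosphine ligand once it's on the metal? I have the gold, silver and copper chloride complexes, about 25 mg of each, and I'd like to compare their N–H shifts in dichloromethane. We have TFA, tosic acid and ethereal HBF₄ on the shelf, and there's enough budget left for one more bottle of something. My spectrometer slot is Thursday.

Order 4 M HCl in dioxane now, because the silver complex may not survive your other acids. Ethereal HBF₄, if still pale and free-flowing, should suit the gold and interferes least with the N–H shifts. With silver, though, strong acids with weakly coordinating anions can precipitate AgCl and protonate the phosphorus, even cold. HCl can avoid this, apparently because chloride binds to give a soluble P–AgCl₂⁻ unit. Your fairly basic morpholines may tolerate HBF₄, so test it first.

TFA gives strongly hydrogen-bonded ion pairs whose shifts depend on how much you add, while tosic acid is usually hydrated and dissolves poorly in dichloromethane.

1. Dissolve about 5 mg of each complex in 0.6 mL of dry dichloromethane-d₂, adjusting the masses to match concentrations. Keep the copper under nitrogen and the silver dark.
2. Record proton and phosphorus spectra at −70 °C before adding acid.
3. Add one equivalent per morpholine in a dry ice bath, mixing well and avoiding excess. For 10 µmol, that is 1.4 µL of ethereal HBF₄ (about 7.3 M) or 2.5 µL of the HCl. A freshly made dilution in the NMR solvent, shaken just before use, is easier to dispense.
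4. Transfer cold and run all three promptly at the same temperature, with the window extending to about 15 ppm. Start at −70 °C, and keep the silver at or below −50 °C until you know its stability. The neighboring CH₂ shifts also report on protonation.

Try the gold before Thursday to reveal any solubility problem, and test the other two, since copper can also lose phosphine. Bound silver gives Ag–P splitting in the proton-decoupled phosphorus spectrum, though a featureless signal may need warming toward −50 °C to resolve. A precipitate and a doublet that collapses on proton decoupling indicate metal loss.

If all three survive HBF₄, use it. Otherwise try HCl throughout, remembering that you may then be comparing dichlorometalates with a simple gold chloride cation.

If the salts won't dissolve, use acetonitrile-d₃, accepting that it may coordinate and freezes near −45 °C. Borrowed HNTf₂ (hygroscopic and corrosive) usually gives more soluble salts, but carries the same risk for silver. Whatever you change, change it for all three, because the anion and solvent can move the N–H more than the metal does.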